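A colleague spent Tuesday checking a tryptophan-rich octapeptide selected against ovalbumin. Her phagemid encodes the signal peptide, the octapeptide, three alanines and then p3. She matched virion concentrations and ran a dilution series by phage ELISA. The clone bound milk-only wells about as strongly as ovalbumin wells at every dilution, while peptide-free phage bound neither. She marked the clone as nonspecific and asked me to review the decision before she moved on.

Her decision stands. Background can wrongly condemn a short hydrophobic peptide when it is displayed through the long, tagged linker of an antibody phagemid. That combination can bind blocked wells even though control phage are clean, and it calls for a retest on a minimal spacer. Her peptide, however, already sits just three alanines from p3, so there is no long linker to remove. Equal binding with and without ovalbumin across the dilutions has its ordinary meaning. She should set this clone aside and test the next candidate.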